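Finding little pathogen protein in vesicles captured from a leaf extract's high-speed pellet, one might conclude that little associates with the host's uptake machinery. Most of the recoverable signal is actually in the preceding, slower pellet, probably because the vesicles retain their coat on reaching larger compartments.

Likewise, a protein can seem depleted from mutant worms merely because more of it sediments with membranes when a detergent-free homogenate is cleared. Each error comes from dismissing a fraction without examining it.

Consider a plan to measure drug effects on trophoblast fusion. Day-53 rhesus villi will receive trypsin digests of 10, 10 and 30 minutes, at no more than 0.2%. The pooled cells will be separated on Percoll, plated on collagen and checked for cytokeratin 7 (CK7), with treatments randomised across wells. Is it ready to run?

This plan also has an unexamined remainder, and when recovery depends on cell type, the remainder can contain most of the target. The supposedly spent villi stand where the two pellets did. Without their cells, cultures will be sparse and poorly attached, and scant fusion could obscure a drug effect.

The plan needs rounds 4–8, which on present, limited evidence give much greater yield and raise final purity from roughly 40% to above 90%, without appreciable stroma. Replace the early pool with five subsequent 30-minute digests in 0.2% trypsin, agitated at 37 °C and each stopped with 10% serum. Retain the gradient, add vimentin to the 24-hour stain, and require 90% of cells to show CK7 alone.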